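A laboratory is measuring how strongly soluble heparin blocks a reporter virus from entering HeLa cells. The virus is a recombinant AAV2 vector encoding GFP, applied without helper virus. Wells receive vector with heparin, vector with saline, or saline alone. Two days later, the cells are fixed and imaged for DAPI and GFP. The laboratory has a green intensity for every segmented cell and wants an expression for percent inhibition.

Start with the ways a cell can come to be scored as green. Let p be the fraction of attached cells that have expressed the reporter detectably, and let d be the share of those that have since gone dark. Let b be the chance that a cell without reporter signal exceeds the threshold. The observed positive fraction is

g = b + (1 − b) × p × (1 − d).

The term d matters when an infection fuses and kills cells. Dying syncytia can lose their GFP while staying on the plate, probably most often in untreated wells. Because d then differs between conditions, it does not cancel in a ratio. One must find those syncytia as nuclear clusters in DAPI and report them with GFP area and cell number.

This experiment uses recombinant AAV without helper, which neither replicates nor fuses and lyses the cells. That route to signal loss is absent, so we take d as zero:

g = b + (1 − b) × p.

Wells without vector have p = 0 and therefore measure b directly. Subtracting their value leaves a quantity proportional to p. Writing H for heparin and S for vector with saline gives

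pH / pS = (gH − b) / (gS − b).

Inhibition is one minus this ratio, so

percent inhibition = 100 × (gS − gH) / (gS − b).

The usual GFP count is therefore sufficient. To apply it, set one intensity threshold from the wells without vector. Divide the cells above it by total nuclei in each well. Average the same-plate controls to obtain b and gS, then substitute each heparin well's value and summarise the replicates. Finally, confirm that nuclear counts are similar across treatments, since the derivation describes only attached cells. No clustering term is needed.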